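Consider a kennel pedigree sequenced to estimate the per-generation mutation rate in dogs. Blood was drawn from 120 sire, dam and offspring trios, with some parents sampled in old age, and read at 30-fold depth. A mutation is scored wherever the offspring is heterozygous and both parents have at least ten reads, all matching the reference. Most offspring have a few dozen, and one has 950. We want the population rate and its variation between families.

Dividing these counts by twice the callable genome length could inflate the rate and invent a mutator family, because it assumes that an allele missing from a parent's blood was never there.

Suppose a fraction f of a parent's blood cells has deleted a segment of one haplotype. At normal depth D, that haplotype supplies D(1 − f)/2 reads on average, and the other supplies D/2. The chance of seeing no reads from it is roughly exp[−D(1 − f)/2]. With D = 30 and f = 0.98, this is about three quarters, while total depth is still about 15 and usually passes the filter.

The germline keeps both haplotypes. An offspring receiving the hidden one is truly heterozygous in every tissue, with allele fractions near 0.5 and phasing to one parent. Validating the offspring therefore settles nothing. However, the false calls can arise only inside the lost segment, and the procedure follows from that.

1. Fit expected count = b0 + b1 × sire age + b2 × dam age by identity-link negative binomial regression. For N trios, flag studentized residuals at P < 0.05/N, using a t distribution with N − 3 degrees of freedom.
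2. Plot each flagged animal's calls by position. One dense segment suggests parental loss, while real hypermutation covers the genome. Count alone cannot decide.
3. Within that segment, compare each parent's heterozygous-to-homozygous ratio with other dogs. Seek lost heterozygosity together with rare alternate reads, including at rejected sites, since inbreeding also produces homozygous stretches. Depth falls with deletion but not with copy-neutral loss.
4. Resolve doubts in another tissue from that parent, which should be heterozygous. Many calls should be known canine polymorphisms, unless already filtered.
5. Mask the segment. A remainder that fits the parents' ages gives no evidence of an elevated rate.
6. Refit without artifactual or poor-quality trios, and look again for outliers they concealed.

Estimate the rate and its variation from this cleaned set.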